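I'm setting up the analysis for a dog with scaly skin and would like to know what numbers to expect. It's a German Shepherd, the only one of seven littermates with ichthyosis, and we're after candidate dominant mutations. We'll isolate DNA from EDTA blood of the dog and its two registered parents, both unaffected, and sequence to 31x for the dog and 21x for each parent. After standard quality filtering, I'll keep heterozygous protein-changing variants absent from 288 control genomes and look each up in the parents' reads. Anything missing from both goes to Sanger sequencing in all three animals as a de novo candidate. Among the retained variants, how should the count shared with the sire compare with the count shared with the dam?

A heterozygous variant absent from 288 controls is usually a rare inherited allele, carried by one parent. Each parent supplies half of the autosomal genome and transmits each heterozygous allele with a probability of one half. Only about zero to two true protein-changing de novo mutations are expected, so inherited variants should dominate. The question is whether anything treats the two parental contributions unequally.

The parents are sequenced less deeply than the affected dog, which could hide inherited alleles. However, at 21 reads the chance of sampling no copy of a heterozygous allele is about one in two million. Poorly covered sites will produce occasional misses, but both parents have the same depth, their reads are inspected directly, and Sanger sequencing checks the remainder. This should not skew the split.

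The control filter could also favour one side, because a parent whose ancestry is poorly represented will contribute more apparently private variants. A large imbalance would require substantially different ancestry or close relatives of one parent among the controls. Neither is indicated for two registered German Shepherds, so breed representation should mainly affect the total.

Finally, registration does not prove parentage. A wrong sire would share few of the variants and leave up to about half of the list apparently de novo, and Sanger sequencing would confirm their absence without explaining it. Nothing here suggests such an error, and it would be conspicuous and readily checked from genome-wide Mendelian consistency.

The counts shared with sire and dam should therefore be approximately equal, each close to half of the retained variants, with few shared with both and very few with neither. A total in the tens is a rough expectation, depending on the controls. For 20 inherited variants, splits such as 8 to 12 or 7 to 13 would be unremarkable, and linkage widens that scatter somewhat.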